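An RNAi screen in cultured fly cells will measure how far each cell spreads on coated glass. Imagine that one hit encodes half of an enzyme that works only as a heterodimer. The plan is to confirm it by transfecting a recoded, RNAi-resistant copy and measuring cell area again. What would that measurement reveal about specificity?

Spreading that depends on this enzyme recovers only when enough active dimer returns. Each dimer takes one of each subunit, so the scarcer available subunit caps its amount. If free partner is scarce after knockdown, extra target rebuilds little enzyme. On-target and off-target defects can thus give the same failed rescue. In embryonic mouse cortex, the on-target Adat3 knockdown defect persists with resistant ADAT3 alone but disappears when ADAT2 accompanies it. Fly cells may manage with their own partner, so compare RNAi plus empty vector, target, partner and both against a non-targeting control before discarding the hit.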